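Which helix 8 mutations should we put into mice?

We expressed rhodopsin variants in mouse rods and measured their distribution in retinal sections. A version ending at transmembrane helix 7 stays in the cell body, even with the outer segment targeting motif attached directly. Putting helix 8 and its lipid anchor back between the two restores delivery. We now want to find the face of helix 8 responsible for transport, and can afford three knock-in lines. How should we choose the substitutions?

Hold the order, because you have not yet shown that transport needs helix 8. Restoring it also restored the lysine just beyond helix 7. Such basic residues help seat a transmembrane helix, following the positive-inside rule. Without one, a protein can stay in the endoplasmic reticulum (ER) despite carrying a working motif. Settle that first.

1. Mark the cytoplasmic end of helix 7 and confirm that your short constructs lack the lysine.
2. Compare the bare truncation with versions adding the motif, the lysine, and both. This is the decisive step. If only the combination rescues, the junction was probably hiding motif activity. Also try a neutral residue plus the motif, to tell charge from spacing.
3. Add back helix 8 and its lipid anchor in separate constructs to see what more they contribute.
4. Use a small N-terminal tag throughout. GFP at the cut may stabilize the protein and hide the defect.
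5. Subtract background, calculate outer segment signal divided by whole-cell signal, and average within each animal. Include full-length, untargeted and ER-resident references. Expect about half of an untargeted membrane protein to reach the outer segment in wild-type rods. Specific targeting has to beat that reference.
6. Test ER exit by endoglycosidase H resistance, with PNGase F as the fully deglycosylated control. The imaging ratio cannot separate ER from nearby plasma membrane.
7. Repeat in rhodopsin knockout rods and remeasure all references. Delivery can be much poorer without the endogenous protein.

The evidence for this effect comes from rhodopsin alone, and anchoring is inferred from localization, so expect partial rescue at best. If lysine plus motif permits ER exit, helix 8 is dispensable for that step, and your mice should address whatever additional benefit it gives. If retention persists, you have better grounds for investigating helix 8 in folding or export.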